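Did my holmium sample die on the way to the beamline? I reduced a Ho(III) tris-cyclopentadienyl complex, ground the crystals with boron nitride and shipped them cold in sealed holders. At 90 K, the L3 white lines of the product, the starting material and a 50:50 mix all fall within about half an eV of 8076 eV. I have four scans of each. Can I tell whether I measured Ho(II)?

Yes, but intact 4f¹⁰5d¹ Ho(II) shifts only about 0.5 eV, so those positions won't settle it. Plot the second derivative of each normalized spectrum, using one grid and the same light smoothing. Your starting material should have an extra dip near 8073 eV, separate from the white line's big one. That dip is a shoulder that reduction erases, and your mix should retain it more weakly. If both show it and your product doesn't, at similar noise, you measured mostly Ho(II). A residual dip means Ho(III) contamination. This won't give you a percentage purity.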